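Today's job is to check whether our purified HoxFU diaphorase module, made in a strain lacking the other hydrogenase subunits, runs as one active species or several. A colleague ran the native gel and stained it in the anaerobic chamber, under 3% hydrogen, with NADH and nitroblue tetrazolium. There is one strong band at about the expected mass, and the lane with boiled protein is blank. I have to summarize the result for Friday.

Chamber gas can hide hydrogenase bands when the stain depends on hydrogen as the substrate and for reactivating the [NiFe] site. An inventory of that kind needs a sealed vessel of 100% H2. Here, though, the electrons come from NADH, and HoxFU has no hydrogen-splitting site, so extra hydrogen would change nothing. I'll read the gel as it stands. I'll estimate the band's apparent mass from the markers, note the blank control, and report one detectable species with diaphorase activity.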